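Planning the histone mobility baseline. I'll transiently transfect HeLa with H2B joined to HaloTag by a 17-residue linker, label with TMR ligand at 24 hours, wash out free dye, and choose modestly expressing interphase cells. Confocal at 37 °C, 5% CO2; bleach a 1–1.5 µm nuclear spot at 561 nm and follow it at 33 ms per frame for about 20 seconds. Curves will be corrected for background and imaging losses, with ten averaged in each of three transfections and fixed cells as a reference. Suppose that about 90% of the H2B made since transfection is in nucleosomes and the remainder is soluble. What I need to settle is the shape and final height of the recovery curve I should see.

All the tagged H2B has been made since transfection, and TMR should label its soluble and incorporated forms similarly, so about 90% of the fluorescence represents nucleosomal histone. That pool exchanges over minutes to hours and is effectively immobile for 20 seconds. Only the soluble 10% can replace bleached molecules.

HaloTag sticking to chromatin could in principle exaggerate the immobile fraction. To lower the final height, however, it would have to hold much of the soluble pool in place for tens of seconds. HaloTag is a monomeric, negatively charged protein that ordinarily moves freely through nuclei, so brief contacts might slightly slow the rise but should leave the plateau unchanged. Conversely, residual dye or reversible darkening of TMR could add false recovery. Either would need to contribute several percent of the prebleach signal to matter, which is unlikely after thorough washing with this dye, and the fixed cells will reveal any reversible darkening.

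Timing affects how much of the rise is visible. For a spot radius of 0.5–0.75 µm and a rough effective diffusion coefficient of 2–20 µm²/s, the characteristic recovery time is about 3–70 ms, with transient histone binding possibly adding a slower tail. Much of the soluble pool may therefore return during the bleach or before the first frame. Setting that frame to zero would understate the mobile fraction, so the curves are best normalised to prebleach intensity and compared with the fixed cells.

The expected curve is a deep drop, a small rapid rise that is largely complete within a second or so, and a nearly flat plateau with the bleached spot still visible at 20 seconds. About 10% of the true bleach depth should recover. A complete bleach would end near 0.10 of prebleach intensity, while bleaching the bound pool to 0.30 would end near 0.37. Fixed cells should remain essentially flat, with the live curve slightly above them at matched bleach depth.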